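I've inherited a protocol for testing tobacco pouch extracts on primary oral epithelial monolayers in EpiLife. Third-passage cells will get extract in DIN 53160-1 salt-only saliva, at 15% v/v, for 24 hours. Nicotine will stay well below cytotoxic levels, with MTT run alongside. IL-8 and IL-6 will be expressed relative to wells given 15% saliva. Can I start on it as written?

The obvious concern is nicotine killing the cells, but the doses are too low for that.

What bothers me is that every well receives something, so nothing shows me the resting state. If a reference treatment moves the outcome in the direction I'm testing, that movement disappears into the baseline. Fly neurobiologists meet this with the inactivated version of a synaptic blocker, which can slightly alter neuronal branching, possibly through leftover activity, and make the working version look weaker.

My equivalent is the saliva. Dividing by an already stimulated blank could make an irritating pouch look bland. In this very system, 5–20% salt-only saliva can raise IL-8 up to about 15-fold, for unknown reasons, and IL-6 rises too. MTT stays near 100%, so it won't warn me. The size may vary with the donor.

The protocol needs a pilot first. I'll measure both cytokines at 1, 2.5, 5, 10 and 20% blank saliva against plain medium, assaying supernatants neat, 1:5 and 1:25. I'll fix a tolerance from control scatter and use the highest passing percentage at every extract dose. Failing that, I'll qualify full-thickness tissue, where saliva gives no consistent IL-8 rise.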